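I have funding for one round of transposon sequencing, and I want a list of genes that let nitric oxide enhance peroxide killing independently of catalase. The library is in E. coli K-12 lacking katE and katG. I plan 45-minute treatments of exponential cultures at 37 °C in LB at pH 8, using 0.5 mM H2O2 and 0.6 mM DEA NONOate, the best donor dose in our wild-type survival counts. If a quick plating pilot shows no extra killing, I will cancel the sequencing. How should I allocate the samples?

Settle the donor dose before allocating anything. Your main selection should probably use about 0.06 mM. At 0.6 mM, the pilot is likely to show little extra killing, and you could cancel a sound project.

Your wild type favors 0.6 mM because that nearly eliminates catalase activity. The route left in your library, in which blocked respiration promotes iron reduction and Fenton damage, saturates at about a twentieth of that dose. Additional nitric oxide protects against peroxide and can hide the route.

1. If you can, measure the lowest donor concentration that halts oxygen uptake in your selection vessels, since gas loss and pH alter exposure. Make sure the pilot spans that concentration to roughly fivefold above it.
2. Run the pilot on the library's parent with 0, 0.06, 0.15 and 0.6 mM donor, each at 0, 0.25, 0.5 and 0.75 mM H2O2.
3. Score each pair as I = log10[S(both) / (S(donor) × S(H2O2))], with S the fraction surviving. Plot I against donor, allowing the curve to turn. At 0.5 mM peroxide, expect negative values, meaning sensitization, around 0.06–0.15 mM, fading by 0.6 mM.
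4. Choose a pair with reproducibly negative I that leaves enough survivors to represent the library. Cancel only if no pair sensitizes.
5. Validate that pair in the catalase-deficient background. Loss of fre should remove most sensitization. Loss of ndh and nuo together should cause peroxide hypersensitivity and make the donor protective.
6. Divide the sequencing among replicated untreated, donor-only, peroxide-only and combined samples. Rank genes by how far their disruption moves I toward zero or above, using fre as a positive control and checking each hit's response to peroxide alone.

The guidance rests on one background and medium, and iron binding is only a proposed explanation for the protection. These peroxide levels also far exceed physiological estimates, so retest your hits before claiming a role under milder stress.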